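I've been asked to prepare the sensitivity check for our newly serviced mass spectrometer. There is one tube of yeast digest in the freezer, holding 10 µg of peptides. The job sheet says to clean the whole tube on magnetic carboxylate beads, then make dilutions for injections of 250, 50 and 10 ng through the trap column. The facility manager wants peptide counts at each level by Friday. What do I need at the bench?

Those small numbers make me think of putting 0.01–0.1% polyethylene glycol of mixed sizes into the digest. That pays off when mere nanograms pass through bead clean-up, where surfaces probably claim a noticeable share. SDS would be a bad stand-in there, since less is tolerated as input shrinks.

But my dilutions come after the clean-up. I am processing all 10 µg together, and at that load I wouldn't expect extra identifications from a carrier. I'll run ordinary SP2 with nothing added, then dilute and inject in our usual way.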